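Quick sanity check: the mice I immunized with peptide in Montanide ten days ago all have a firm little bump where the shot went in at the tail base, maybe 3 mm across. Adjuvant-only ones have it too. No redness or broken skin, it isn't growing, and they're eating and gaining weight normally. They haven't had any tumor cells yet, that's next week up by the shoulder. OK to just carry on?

Yes, carry on. A small, firm bump is the expected Montanide depot, where the oil emulsion sits with a little local inflammation around it. Finding it in the adjuvant-only mice fits, and it may persist for weeks or through the whole study.

Note the size now and look at it during routine checks, so nobody later mistakes it for a tumor. It won't get in the way of shoulder measurements. If you boost, use a fresh spot. You would only need the vet if a bump ulcerates, drains, keeps enlarging or seems to bother the mouse.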